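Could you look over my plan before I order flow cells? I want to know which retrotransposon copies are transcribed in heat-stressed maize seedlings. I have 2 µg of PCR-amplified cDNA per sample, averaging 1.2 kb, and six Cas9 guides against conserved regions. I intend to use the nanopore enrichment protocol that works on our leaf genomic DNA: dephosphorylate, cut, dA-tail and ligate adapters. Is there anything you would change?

Yes, block the cDNA's 3′ ends first. Picomoles of ends are roughly 3 × micrograms ÷ mean kilobases, so you have 5 pmol, twenty-five times as many as in an equal mass of 30 kb DNA. Their hydroxyls survive phosphatase and apparently still join one adapter strand. Expect adapter to occupy over half your available pores.

Incubate each sample with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer for two hours at 37 °C. Heat at 75 °C for 20 minutes, bead-purify, then dephosphorylate and cut as planned.

Cas9 clings to one cut end, so digest it before tailing for roughly fourfold more data. Use thermolabile protease for 10 minutes at 56 °C and inactivate for 15 minutes at 70 °C, adjusting for your enzyme.

The evidence is limited to abundant human repeats on R9.4.1 flow cells, so pilot one maize sample and watch the first half hour. Lingering adapter suggests incomplete blocking, while empty pores suggest too little adapted target.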